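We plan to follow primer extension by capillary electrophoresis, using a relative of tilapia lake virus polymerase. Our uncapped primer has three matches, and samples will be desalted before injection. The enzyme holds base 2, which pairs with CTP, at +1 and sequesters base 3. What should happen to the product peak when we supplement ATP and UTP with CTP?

Extra salt could suppress injection, but desalting takes care of that. You are also adding a second customer for one binding site, which can leave the first unserved. Drug export through the transporter OCT1 can slow when another substrate is added, possibly because it accumulates inside and blocks the way out.

CTP could similarly keep your primer from +1, since the primer's third match is inaccessible. I suspect that a small peak will disappear, falsely suggesting contaminated CTP. The tilapia enzyme loses its product this way, probably through competition, despite making no detectable unprimed RNA.

To find out, run an otherwise identical two-match primer alongside yours. It ends opposite +1, and that placement should guide the design ahead of pairing strength. Compare both with ATP and UTP, with CTP added, and with all four NTPs. If only the shorter overlap keeps its peak, adopt it.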